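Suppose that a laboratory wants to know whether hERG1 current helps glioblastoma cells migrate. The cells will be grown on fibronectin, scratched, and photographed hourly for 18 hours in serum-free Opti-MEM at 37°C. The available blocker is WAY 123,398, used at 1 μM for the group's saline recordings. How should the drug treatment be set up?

Begin by asking where the working dose came from. It was established in a brief measurement in one fluid, and must now serve for hours in another. Potency depends on a compound's environment as well as its identity, so a transfer of this kind can silently turn a full dose into a partial one.

For this drug and medium the loss is known, although its explanation is not. At 1 μM, much of the block seen in saline disappears after 15 minutes in warm Opti-MEM without serum. The scratch could close on schedule because the channels remained active, and migration would be wrongly declared independent of them.

The treatment should be based on recordings made with incubated medium. Prepare several concentrations between 1 and 40 μM. For each, compare fresh saline, medium incubated for 15 minutes, and medium recovered from cultures after 18 hours. Measure the reduction in hERG1 tail current under voltage clamp, including drug-free medium as a control.

Run the scratches over a series reaching a dose that blocks strongly at 18 hours. Any slowing should track measured block, recur with a second blocker, and be absent in a line that has related EAG channels but no hERG1. Normal closure weighs against a role for the current only where strong block has been confirmed.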